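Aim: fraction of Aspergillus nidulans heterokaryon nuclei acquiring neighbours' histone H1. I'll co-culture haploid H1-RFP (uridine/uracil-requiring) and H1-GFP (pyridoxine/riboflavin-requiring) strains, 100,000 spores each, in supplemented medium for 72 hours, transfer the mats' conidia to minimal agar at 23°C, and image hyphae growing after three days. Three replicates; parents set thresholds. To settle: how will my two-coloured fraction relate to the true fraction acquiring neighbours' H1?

The deciding step is the transfer of conidia. Aspergillus nidulans conidia are uninucleate, so a heterokaryon separates into its parental types when it sporulates. Each haploid spore retains its nutritional requirement and cannot sustain growth alone on minimal agar.

Nuclei in the mat occasionally fuse, however, giving diploid conidia that complement all the requirements and encode both tags. These are rare, roughly one in a million to one in a hundred thousand from a heterokaryon, but a mat yields millions of spores, and plating them on minimal medium is the standard way to select diploids. Some heterokaryons could arise from carried-over hyphae or fresh fusion of starving germlings, but they cannot be assumed to dominate. Every diploid nucleus will be red and green without acquiring anything from a neighbour, and parental thresholds cannot reveal this.

The two-coloured fraction will therefore probably approach 100% in whatever grows well, overstating the evidence for exchange and giving no usable estimate of the true fraction. Instead, transfer pieces of mixed mycelium and image the outgrowing hyphae. Confirm that each imaged colony is a heterokaryon by showing that its conidia segregate into single-coloured parental auxotrophs and almost all fail to grow on minimal agar.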